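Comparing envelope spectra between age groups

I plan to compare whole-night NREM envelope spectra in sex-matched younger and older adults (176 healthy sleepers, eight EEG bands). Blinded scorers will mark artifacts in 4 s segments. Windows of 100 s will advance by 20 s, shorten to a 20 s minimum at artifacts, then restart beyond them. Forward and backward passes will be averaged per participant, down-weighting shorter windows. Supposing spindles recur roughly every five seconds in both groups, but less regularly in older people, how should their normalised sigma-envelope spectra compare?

Let's sketch the signal first. Spindles recurring every five seconds give us a sigma-envelope hump near 0.2 Hz, and more variable intervals spread that power over neighbouring frequencies.

What else differs between our groups? Older sleepers will probably have more arousals and artifacts, so they will contribute more short windows. Short windows blur peaks, and this error won't cancel, since it mimics irregularity. We can size it, though. Resolution is about 0.01 Hz at 100 s and 0.05 Hz at 20 s, somewhat worse with tapering. Even intervals varying only between four and seven seconds span roughly 0.1 Hz. To broaden such a hump appreciably, the shortest windows would have to dominate, which is unlikely in healthy sleepers when we also down-weight them.

Could rejection skew which parts of the night we sample? We lose only the marked segments and clean scraps under 20 s, while restarting and running both directions recovers data on either side of artifacts. Losses would need to be large and concentrated differently by age to reverse the comparison. A quick tally of retained minutes and window lengths by stage and hour should confirm that they aren't.

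So we expect both groups to peak near 0.2 Hz, with a taller, narrower hump in younger adults and a lower, broader one in older adults. Normalisation removes overall amplitude scale, so we are comparing how concentrated the fluctuations are around that rhythm, and the planned method should show the difference.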